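When you grow one species' organ in another by blastocyst complementation, the embryos that make the organ can be the ones that die early. In Osr1-null mouse embryos injected with rat embryonic stem cells, kidneys form only when rat cells exceed roughly 30–40% of the tail, and chimeras with high rat contribution do not survive beyond E14.5. The level at which deaths begin is uncertain, but waiting until late gestation or birth risks losing every rescue and concluding that the donor cells cannot make the organ. Be suspicious whenever the organ is missing and all your survivors are weak chimeras.

Rat cells colonise the mouse kidney poorly, possibly because of developmental incompatibility and cell competition. Even mouse donors, however, rescue dependably only above about 30%. Heart defects linked to high rat contribution are a likely cause of the deaths, although the host mutation itself could contribute.

Collect at E13.5. This stage yields rescued kidneys, though it is not known to be the best one. Record viability, host genotype and kidney number for every embryo, and measure donor contribution in the tail by flow cytometry. Use tail rather than lung, because it tracks rat contribution to the kidney better.

Plot kidney number against tail chimerism for each genotype. If no nulls exceed 30–40%, absent kidneys are inconclusive. Include non-null chimeras, which occasionally have fewer than two kidneys regardless of rat contribution. Confirm the origin of rescued kidneys by species-specific RT-qPCR. Their nephron progenitor and ureteric bud markers, Six2 and Ret, are overwhelmingly rat, while mouse stromal Foxd1 persists.

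For later differentiation, culture the E13.5 kidneys on 0.4 μm polycarbonate filters in DMEM with 10% fetal bovine serum for five to seven days, then stain for WT1, PAX2 and LTL. This is a workable way to obtain early nephron and tubule markers, but it does not establish renal function.

The need for high chimerism holds for two related rat lines in this host. With another donor background, knockout, organ or species pair, assume neither that these numbers transfer nor that late collection is safe. Compare viability, genotype, chimerism and organ formation in a few early litters and one or two later ones, at E13.5 and about E15.5 for kidneys in mouse hosts. Move collection later only if rescued nulls survive.

Otherwise, for rat kidneys in mice, collect at E13.5, continue development in culture, and do not declare failure until you have examined nulls above roughly 30–40% tail chimerism.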